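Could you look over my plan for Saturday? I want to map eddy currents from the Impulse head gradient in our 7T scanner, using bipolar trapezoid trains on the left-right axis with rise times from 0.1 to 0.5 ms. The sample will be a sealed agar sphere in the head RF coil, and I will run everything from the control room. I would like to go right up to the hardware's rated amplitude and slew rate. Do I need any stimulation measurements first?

You can go straight to the eddy current mapping. Stimulation measurements matter when a person's head is in this coil, because the left-right axis stimulates the face at much lower amplitudes in the scanner than bench tests or simulations predict. Your sample is agar, which has no nerves, so there is no threshold to find.

Center the sphere, stay within the amplitude, slew rate and duty cycle ratings, and save the protocol as phantom-only so that it isn't used on a volunteer. Then run the full range on Saturday.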